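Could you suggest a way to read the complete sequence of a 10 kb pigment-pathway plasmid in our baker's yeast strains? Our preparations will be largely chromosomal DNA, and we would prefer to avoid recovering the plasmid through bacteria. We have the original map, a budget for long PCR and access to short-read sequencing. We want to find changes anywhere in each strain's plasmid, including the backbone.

Because the backbone matters too, the usual outward primers would leave you a blind spot: they replace their binding sites and omit anything between them. Use PrimeSTAR GXL, which on a circle this size lets a close inward pair produce the entire plasmid plus an overlap, alongside the expected small product.

1. Choose non-overlapping sites in unique sequence absent from the yeast chromosomes, facing inward with 5′ ends about 130 bp apart.
2. Per 10 µL, combine 1× GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and 2–4 ng DNA.
3. Heat at 98°C for 30 seconds, then run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.
4. Start by comparing this pair with an outward pair on serial dilutions of your preparation.

Recovery of variants beneath the primers isn't established, so verify any important calls there separately. If the inward reaction shows a 10 kb band, purify it from 0.7% agarose, sequence it and merge the de novo contigs into a gap-free circle.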